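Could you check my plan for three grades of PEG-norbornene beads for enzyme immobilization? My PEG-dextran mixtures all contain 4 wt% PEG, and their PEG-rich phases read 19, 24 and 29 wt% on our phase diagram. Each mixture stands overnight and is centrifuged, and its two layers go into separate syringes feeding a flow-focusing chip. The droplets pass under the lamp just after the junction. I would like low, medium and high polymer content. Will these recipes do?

Keep your three recipes, and use the PEG-rich endpoints as the droplet concentrations at curing.

Endpoints become misleading when a whole PEG-dextran mixture is vortexed and cured at once. Vigorous mixing appears to partly homogenize the phases, and polymer content then follows overall PEG. Made that way, your three 4% mixtures would probably give similar pellets. Your layers, however, equilibrate overnight and meet again in gentle flow. Each droplet consists of PEG-rich phase surrounded by the liquid with which it is already in equilibrium, so it should keep its composition.

Draw each layer without disturbing the interface, and pair it only with its partner from the same tube. Run the chip at the temperature used for equilibration. Keep the ratio of cross-linker to norbornene and the light dose consistent, and adjust the flows to give similar bead sizes.

Expect the grades to rank in the order 19, 24 and 29%. Washing will swell the beads and lower those concentrations, so measure the finished polymer content by thermogravimetry as you normally would.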